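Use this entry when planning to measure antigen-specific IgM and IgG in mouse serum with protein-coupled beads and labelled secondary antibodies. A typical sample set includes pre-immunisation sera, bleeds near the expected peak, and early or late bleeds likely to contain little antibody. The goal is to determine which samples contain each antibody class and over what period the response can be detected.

1. Heat every serum, including controls, once at 56°C for 30 minutes. This inactivates complement, which otherwise lowers mouse bead signals roughly two- to tenfold at 1:20. Weak IgM then reads negative, although strong samples stay positive, so a passing positive control does not exclude the problem.
2. Dilute to 1:20. Greater dilution of unheated serum restores abundant IgG, but it leaves weak IgM undetected and reduces early IgG further.
3. Calculate one cutoff for IgM and another for IgG from negatives heated and diluted identically. Heating raises cutoffs, so old unheated values risk false positives.
4. Check the procedure locally, as not all labs see the same effect. Put known negatives and early or late bleeds on one plate, both heated at 1:20 and unheated at your usual dilution. Better separation from matching negatives after heating means the usual method is losing sensitivity.
5. Reserve diluted unheated serum for simple yes-or-no calls on abundant IgG. Use the heated preparation whenever you need IgM, weak responses or timing.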